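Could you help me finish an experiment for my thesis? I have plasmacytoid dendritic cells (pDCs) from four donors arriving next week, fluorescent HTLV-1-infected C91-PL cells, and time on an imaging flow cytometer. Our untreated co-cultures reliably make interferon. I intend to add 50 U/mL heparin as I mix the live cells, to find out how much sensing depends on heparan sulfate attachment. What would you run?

A quick percent-inhibition figure would mistake heparin for a clean attachment blocker. Expect interferon and contacts to rise. Your cells hold virus in a matrix that probably shields it, and heparin may stick that matrix to pDCs. Failure to inhibit therefore cannot rule out heparan sulfate involvement.

For each donor, combine 20,000 pDCs with 20,000 infected cells. Include no heparin and doses around yours, because the expected increase rests on little evidence. Use the envelope's receptor-binding domain as your blocker.

At 4–5 hours, harvest gently from low-adherence plates, fix, stain CD123 and acquire about 8,000 events. Divide visually confirmed conjugates by the sum of conjugates, single pDCs and single infected cells. Read interferon from parallel wells at 20–24 hours.

Verify contact dependence with supernatant and a 0.4 µm transwell. Test a TLR7 agonist with and without heparin, since an unchanged response favors adhesion. Also test heparin on biofilm extracted without it, where a rise implicates more than pairing. Assay transmission independently, as it may stay flat.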